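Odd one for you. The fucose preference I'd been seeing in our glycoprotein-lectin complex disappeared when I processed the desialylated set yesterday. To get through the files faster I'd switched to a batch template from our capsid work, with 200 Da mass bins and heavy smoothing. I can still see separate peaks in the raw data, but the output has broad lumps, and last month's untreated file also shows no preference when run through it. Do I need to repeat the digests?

No, reprocess the files you have. A fucose adds 146 Da, so 200 Da bins and heavy smoothing merge the very peaks you need to compare. The separate raw peaks, and the loss of the preference in last month's file, both point to the template.

- Restore your original settings, or start with 1 to 2 Da mass bins and little or no smoothing. Reset the peak width, charge range, mass range and any m/z binning inherited from the capsid work.
- Run last month's untreated file first and confirm that the original preference returns.
- Process the desialylated set the same way, comparing fucosylated fractions in bound and free protein by peak area. Check the result against two or three raw charge states.

If the preference returns in the untreated file but not in the resolved desialylated data, it may depend on sialic acid, or the original assignment may be wrong. Two fucoses (292 Da) and one sialic acid (291 Da) are nearly indistinguishable at this size, so check that before interpreting the difference. New digests are only warranted if residual 291 Da ladders suggest incomplete desialylation.

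Save the working settings as a separate glycoprotein template, and you can still batch the files.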